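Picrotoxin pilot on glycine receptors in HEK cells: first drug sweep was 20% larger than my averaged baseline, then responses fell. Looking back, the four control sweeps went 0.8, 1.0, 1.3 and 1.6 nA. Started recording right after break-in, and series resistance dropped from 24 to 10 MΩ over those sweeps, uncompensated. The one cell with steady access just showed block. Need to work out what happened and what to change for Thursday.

My baseline was still rising, so the apparent potentiation comes from averaging it. The controls average 1.18 nA, putting the first drug sweep near 1.4 nA, already 12% below the last control. That fits the block in the stable cell.

Improving access reduced the voltage error for a given current and sped up dialysis. The resistance change alone probably can't explain a doubling, so chloride equilibration likely contributed if my internal is high in chloride.

For Thursday, I'll make these changes:

- I'll wait about 5 minutes after break-in, then require three glycine responses within 10% and without a trend.
- I'll check series resistance every sweep, accept under 15 MΩ with less than 20% change, and compensate by 70 to 80%. Uncompensated, 1.6 nA through 10 MΩ costs 16 mV.
- I'll use 2 to 4 MΩ pipettes and keep currents near 1 nA, reducing the driving force if needed.
- I'll apply EC50 glycine once a minute, since picrotoxin block weakens at higher agonist concentrations, and include vehicle and washout.

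If responses still climb with steady access, I'll check the reversal potential. A shift points to chloride, while a constant value suggests receptor run-up, for which I'd wait longer or try perforated patch. The drifting recordings stay out of the inhibition estimate.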